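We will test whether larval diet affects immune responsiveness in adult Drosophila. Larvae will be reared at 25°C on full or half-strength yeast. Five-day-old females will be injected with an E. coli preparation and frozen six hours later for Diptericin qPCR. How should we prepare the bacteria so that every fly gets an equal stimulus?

Killing them is the usual choice, though an experiment spanning metamorphosis invites caution. A degradable stimulus may vanish before its effect is measured. That is probably why heat-killed E. coli injected into Anopheles gambiae larvae fails to protect adults, while live cells or undegradable beads succeed.

Here, however, only the diet precedes metamorphosis. The injection and readout are six hours apart in adults, and killed E. coli is a standard inducer of Diptericin over that interval.

1. Wash one culture, resuspend it in PBS and heat it at 95°C for ten minutes.
2. Inject equal volumes into both diet groups, with PBS controls.
3. Freeze the flies at six hours as planned.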